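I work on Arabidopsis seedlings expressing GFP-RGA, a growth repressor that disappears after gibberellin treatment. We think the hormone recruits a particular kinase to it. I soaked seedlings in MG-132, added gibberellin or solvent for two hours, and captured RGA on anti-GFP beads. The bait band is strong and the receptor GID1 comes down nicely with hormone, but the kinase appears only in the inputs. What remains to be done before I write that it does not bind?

You need a test in seedlings whose proteasomes are working. Inhibition can weaken one real interaction even as it improves recovery of the bait and another partner, so GID1 cannot vouch for the kinase. Having the drug in both samples is no safeguard, because it may suppress the hormone response you are looking for.

First, run a gibberellin time course without MG-132, perhaps at 0, 5, 15 and 30 minutes. Blot the precipitates for all three proteins, and select an early point with partner binding and measurable RGA. Partial loss of RGA is acceptable, and you can compensate with more tissue.

At that time point, prepare solvent and hormone samples, each with and without MG-132. Include hormone-treated plants expressing GFP alone as a bead control. For every RGA sample, calculate (kinase signal − background) / precipitated RGA signal.

This precaution rests on slim evidence from human cells, and some partners benefit from inhibition. The four samples will show which applies to yours. For now, write only that binding was undetected in proteasome-inhibited seedlings.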